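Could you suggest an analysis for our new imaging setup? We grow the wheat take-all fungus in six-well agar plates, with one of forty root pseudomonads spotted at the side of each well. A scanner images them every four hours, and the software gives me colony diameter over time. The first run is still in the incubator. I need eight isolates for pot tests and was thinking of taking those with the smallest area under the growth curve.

Keep those plates, because you need a measurement the scanner cannot take from them. A curve flattens whether the fungus is paused or dead, and mycelium that lyses after spreading still leaves a large outline. Your ranking could pass over most of the isolates that kill. I would proceed as follows.

1. Extend the run to two or more take-all strains, with each pairing on at least three plates. Killing one strain does not predict killing another.

2. Include wells with fungus alone and wells with a non-antagonistic bacterium. On ordinary dishes an inactive neighbour can cost roughly a quarter of the diameter, but measure this for your wells. Should you add filamentous candidates, pair the fungus with itself too.

3. Choose a scan taken before the lone fungus meets the wall. Compute inhibition as 100 × (C − T)/C, with C its diameter alone and T its diameter beside bacteria. Look through later images for fading, a hint of lysis that can take a week or more.

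4. Most importantly, lift an identical core of mycelium from every well onto fresh agar, even where inhibition was feeble. Keep the sampling position constant and stay clear of the bacterial spot.

5. Wait for good outgrowth from the fungus-only cores, then scan them all. Subtract the core diameter and compute vitality as 100 × treated outgrowth/fungus-only outgrowth. Zero points to death, and about 100 means full recovery.

6. Compare replicates and inspect the cores by eye. Flag any with bacterial growth, since pseudomonads carried across could go on suppressing a live fungus.

7. Keep inhibition and vitality in separate columns for each strain, as no combined score has been validated. Start your eight with isolates that wipe out most or all regrowth in one strain and outperform the inactive bacterium against the others. Complete the set with remaining killers and the strongest reversible inhibitors. If everything recovers normally, use inhibition across strains.

8. Confirm identity and safety, then test both kinds in pots, preferably with naturally infested soil. Killers may or may not protect roots better, and your wells will miss bacteria that act through the wheat's own defences.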